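Can a trend be produced simply by changing where the observations come from?

Reference equations predict healthy lung volume from age, sex and height. A version pooled across ancestries shows an unexpectedly gentle decline in late life. The probable explanation is that people of European ancestry, whose predicted volumes are largest, dominate the oldest data and hold the curve up.

Ocean records can bend in a similar way. Temperatures at sites where commercial ships collect plankton may stay flat for decades while the region warms. The routes have probably wandered toward colder water, cancelling the real rise. Both curves would then blend true change with a turnover in their sources.

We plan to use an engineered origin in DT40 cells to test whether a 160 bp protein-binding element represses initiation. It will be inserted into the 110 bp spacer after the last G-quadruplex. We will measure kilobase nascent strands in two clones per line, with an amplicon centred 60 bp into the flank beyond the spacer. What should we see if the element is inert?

Distance from the motif corresponds to ancestry or longitude: it affects the reading and changes between the things compared. The insertion pushes the amplicon from 170 to 330 bp. If initiation stays anchored to the motif, we should suspect a fall, perhaps by half, and an inert element could be labelled a repressor.

This prediction extends limited evidence from deletion, where bringing an amplicon less than 200 bp closer can double the signal despite the long strands. To test it, compare at equal distances with different primers. Keep the original pair for the insertion line, and centre the parent's amplicon 220 bp into the flank, so that both lie at 330 bp. Calibrate each on its line's genomic DNA, and require a deficit at several matched distances before reporting repression.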